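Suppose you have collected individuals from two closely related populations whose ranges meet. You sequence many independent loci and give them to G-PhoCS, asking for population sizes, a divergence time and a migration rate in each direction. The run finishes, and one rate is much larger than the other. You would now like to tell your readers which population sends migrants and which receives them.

Before you draw that arrow, put the rates into migrants per generation. Multiply each mutation-scaled rate by the receiving population's θ, its mutation-scaled size, and divide by four. Is either answer above roughly one? Then both are doubtful, and another run could turn your arrow around. The likely reason is that such well-mixed populations preserve little record of who moved where. A narrow posterior will not warn you.

Run three or more differently seeded chains and display them all, without merging any that conflict. To argue for a direction, you must also simulate your own demography and sampling, with one-way and equal exchange from about 0.01 to 10 migrants. Repeated analyses with your settings should recover the true direction without inventing asymmetry.

Unless both checks succeed, say that gene flow is high and leave its exact size and direction open. Back that up with something independent, such as FST. The boundary at one is only a guide, drawn from limited evidence. Below it, report consistent estimates with their directions and credible intervals.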